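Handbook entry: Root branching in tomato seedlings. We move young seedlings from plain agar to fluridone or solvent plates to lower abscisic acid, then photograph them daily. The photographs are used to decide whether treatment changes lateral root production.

1. Mark each tip at transfer, then count laterals above and below the mark separately. In Arabidopsis, fluridone adds laterals on existing root, apparently through briefly raised auxin, but suppresses them on subsequent growth. Totals can cancel, and counting only new growth misses the gain.
2. Compare each zone's count and length with its solvent counterpart. Extra laterals above the mark cannot be explained by dividing by a shorter root.
3. Score daily, including days three and four. The response shifts with time, and both pattern and timing need confirming in tomato.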